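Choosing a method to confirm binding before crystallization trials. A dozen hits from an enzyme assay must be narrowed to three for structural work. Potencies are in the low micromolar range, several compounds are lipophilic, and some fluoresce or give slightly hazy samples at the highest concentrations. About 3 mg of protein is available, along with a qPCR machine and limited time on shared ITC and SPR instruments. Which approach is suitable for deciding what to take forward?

SPR is the best choice, since it uses little protein, ignores fluorescence and exposes sticky compounds.

First, repeat the enzyme assay with 0.01% Triton X-100, spun samples and compound-only blanks, dropping hits whose activity disappears. Run the survivors at about 0.1 to 50 µM, staying below any haze, with 0.05% Tween 20, matched 2% DMSO, solvent correction and a known ligand as control. Favor soluble compounds that saturate near the expected 1:1 response.

If SPR time is too short, triage by thermal shift on the qPCR machine, though fluorescent or greasy compounds can interfere and real binders may give no shift. Keep ITC for the finalists, or if immobilization kills the enzyme, allowing roughly 0.3 mg per small-cell run. Reserve about 2 mg for crystallization.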